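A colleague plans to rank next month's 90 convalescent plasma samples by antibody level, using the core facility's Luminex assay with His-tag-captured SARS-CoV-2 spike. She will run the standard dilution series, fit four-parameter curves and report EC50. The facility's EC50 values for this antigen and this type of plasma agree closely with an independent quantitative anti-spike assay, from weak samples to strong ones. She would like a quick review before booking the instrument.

The plan is sound. An EC50 ranking does deserve a second look in this kind of work, because with infected adults' plasma on tag-captured spike beads it can show little or no agreement with an independent assay. The likely reason is that plateau heights vary enormously, while EC50 records only each curve's own midpoint. Where that problem occurs, samples should be ranked by single-dilution signal over empty beads or by area under the curve.

Her facility, however, already has the evidence that settles the question. Its EC50 values track an independent quantitative assay for the same antigen and sample type, across the range she needs. That agreement shows directly that the ranking problem is absent from this setup. Changing the readout or commissioning another comparison would add work without resolving anything.

She should keep the usual antigen-free beads and positive pool, and inspect the fits as she would for any run. My recommendation is to book the instrument and rank the 90 samples by their cleanly fitted EC50 values.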